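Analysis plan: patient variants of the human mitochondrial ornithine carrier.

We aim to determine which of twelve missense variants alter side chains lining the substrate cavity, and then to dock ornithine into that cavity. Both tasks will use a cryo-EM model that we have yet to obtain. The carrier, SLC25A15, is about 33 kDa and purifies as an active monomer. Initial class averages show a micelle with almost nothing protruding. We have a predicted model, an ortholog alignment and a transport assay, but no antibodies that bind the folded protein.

The usual route is to fuse BRIL into a loop and add its Fab. However, even junctions predicted to be continuous helices can bend, so alignment on the Fab can blur the carrier. Docking and variant assignment would then rest on guessed side chains. We will seek a more rigid attachment by borrowing an epitope from uncoupling protein 1, a relative with a published nanobody against its loop between transmembrane helices 4 and 5.

1. We will confirm that our equivalent loop is similar in length, is poorly conserved among orthologs and tolerates mutation. If it is functionally important, we will fall back on BRIL.

2. We will superpose the donor complex on our model and replace the whole epitope-bearing segment, roughly 20 residues. Crossovers will lie where the backbones agree, with helical register preserved and no linkers, because rigidity matters most.

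3. We will mutate nearby positions that support the loop or contact the nanobody to recreate the donor's environment.

4. We will adapt the nanobody to the universal anti-nanobody Fab, NabFab, by copying the Fab-contacting framework residues from TC-Nb4 while preserving its antigen contacts.

5. We will compare the chimera's expression and transport with wild type.

6. We will purify it, starting with undecyl maltoside, and add the adapted nanobody, NabFab and the anti-Fab nanobody that stiffens the elbow. All four must coelute before freezing.

7. We will judge pilot maps by detail in the carrier's helices, since a sharp Fab does not establish rigid attachment. Any map obtained with another fiducial will serve as a check on overall conformation.

The advantage over BRIL rests on one target, so docking will begin only once our own map resolves the cavity side chains. We will not interpret the grafted loop, or any variant within it, as native structure.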